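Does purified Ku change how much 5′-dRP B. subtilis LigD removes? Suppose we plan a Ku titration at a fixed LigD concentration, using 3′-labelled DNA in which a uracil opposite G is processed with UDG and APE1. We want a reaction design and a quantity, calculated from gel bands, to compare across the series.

Each incised molecule begins with a gap and a dRP. LigD detectably removes that dRP only if it can fill the gap, despite its cofactor-free lyase chemistry. Filling requires metal and nucleotide, so omitting them makes the baseline falsely zero. Every tube therefore gets 0.64 mM MnCl₂ and 10 µM dCTP.

Strands that lose dRP either stay unsealed (U) or become sealed (S), while the rest retain it (R). Hence release = (U + S)/(U + S + R), with S corrected for full-length DNA in a no-LigD lane. Expect roughly half to two-thirds without Ku, and plot this fraction against Ku concentration.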